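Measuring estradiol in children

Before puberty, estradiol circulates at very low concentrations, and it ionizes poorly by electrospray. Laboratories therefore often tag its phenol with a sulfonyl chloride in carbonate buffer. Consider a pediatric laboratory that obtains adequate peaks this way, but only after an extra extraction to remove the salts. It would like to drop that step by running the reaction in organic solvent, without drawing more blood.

The base to try first is quinuclidine, which can be expected to give as much derivative as carbonate. Habit suggests 4-dimethylaminopyridine (DMAP), but that sacrifices roughly a third of the product with dansyl chloride and more than half with pyridine-3-sulfonyl chloride. An isotopic standard keeps concentrations accurate without recovering any sensitivity. Quinuclidine's greater basicity may help deprotonate the phenol, although this is unproven. Bases must be paired with reagents individually, for DMAP serves with the activated aryl fluoride MPDNP-F.

Treat the dried extract with the sulfonyl chloride and quinuclidine free base in acetonitrile. Allow sufficient base for all HCl, including any supplied by a hydrochloride reagent. Heat at 60 °C for 15 minutes initially, and refine time and base concentration until the peak stops growing.

This advice rests on limited experience, so run equal amounts of estradiol through the carbonate procedure too, desalting both sets the same way. Their raw product areas should agree. Finally, route the early-eluting base to waste and validate the quantification limit in serum.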